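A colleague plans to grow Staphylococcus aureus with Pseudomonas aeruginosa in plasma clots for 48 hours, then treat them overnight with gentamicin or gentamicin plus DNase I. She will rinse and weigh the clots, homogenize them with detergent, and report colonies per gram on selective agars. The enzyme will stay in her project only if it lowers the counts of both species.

Add untreated and DNase-only arms, and check dispersal before dropping the enzyme. DNase I raises S. aureus counts in these clots, even with gentamicin, so her rule could reject something useful. The likely reason is that it breaks up clusters, and a cluster gives just one colony, as a lone cell does. The DNase-only arm will show the shift, but she should not subtract it, since it may include real growth.

She should report each species per whole clot, because lost mass inflates counts per gram, and include cells from the treatment fluid and rinses, washed free of gentamicin.

For the check, she should halve a washed, enzyme-free homogenate, add DNase I or buffer too briefly for growth, then view and plate both halves. Few clumps and similar counts in both mean the rise is probably real. Persistent clumps call for stronger dispersal. If clumps shrink and counts climb, she should first try briefly digesting washed samples from every arm, confirm that this spares already dispersed cells, and decide from suspensions with matching clump sizes.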